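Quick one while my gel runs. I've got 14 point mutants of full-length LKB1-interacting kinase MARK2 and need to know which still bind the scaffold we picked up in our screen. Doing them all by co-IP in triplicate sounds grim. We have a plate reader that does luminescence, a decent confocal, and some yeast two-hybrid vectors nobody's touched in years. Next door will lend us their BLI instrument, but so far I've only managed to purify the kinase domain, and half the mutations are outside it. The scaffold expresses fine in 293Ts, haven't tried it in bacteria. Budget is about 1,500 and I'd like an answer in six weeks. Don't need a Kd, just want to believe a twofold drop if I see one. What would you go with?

I'd use LUMIER, a co-IP read by luminescence. It handles full-length proteins without purification and should fit your budget and deadline.

Fuse NanoLuc to the scaffold, so there's only one construct to make if your mutants are already FLAG-tagged. Co-transfect 293Ts in 96-well plates with about 100 ng DNA per well, lyse at 48 hours, capture on white anti-FLAG plates, wash quickly and read. Normalise to input luminescence and captured MARK2, measured by ELISA.

Pilot wild type against empty vector, aiming for tenfold over background, and check that halving the bait roughly halves the signal. Then run triplicates on three days and confirm key hits by ordinary co-IP. A mutation might reduce binding indirectly by raising inhibitory phosphorylation, so blot those IPs for phospho-T595 (check your isoform's numbering) and, if it's up, retest mutant and wild type with T595A added.

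If washing loses the complex, switch to live-cell NanoBiT. BLI would miss half your mutations, and two-hybrid won't reliably resolve twofold.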